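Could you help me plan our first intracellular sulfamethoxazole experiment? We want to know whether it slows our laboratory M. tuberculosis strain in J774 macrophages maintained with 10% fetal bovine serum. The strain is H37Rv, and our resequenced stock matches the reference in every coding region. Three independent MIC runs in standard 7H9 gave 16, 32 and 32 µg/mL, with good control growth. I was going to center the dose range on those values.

Go ahead with that range. A broth sulfonamide MIC can badly mislead when the strain has defective MetH, as CDC1551 does. There, vitamin B12 from the host appears to shut down the backup methionine synthase MetE and trap folate, so one compares MICs without B12, with it, and with B12 plus methionine, beside an intact strain. Your verified H37Rv has intact MetH and keeps recycling folate when B12 is present. You don't need those extra plates.

1. Use 8, 16, 32, 64 and 128 µg/mL, with a matched vehicle control and rifampicin as a positive control.

2. Infect as usual, wash away extracellular bacteria, and keep your normal serum.

3. Lyse and plate triplicate wells at 0 and 72 hours.

4. Check macrophage viability at each dose, since losing host cells can resemble antibacterial activity.

5. Subtract the starting log10 colony count from the final one, compare each dose with vehicle, and repeat on separate days.

Drug entry into cells may shift the effective dose, which is why the range extends to either side of your MIC.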